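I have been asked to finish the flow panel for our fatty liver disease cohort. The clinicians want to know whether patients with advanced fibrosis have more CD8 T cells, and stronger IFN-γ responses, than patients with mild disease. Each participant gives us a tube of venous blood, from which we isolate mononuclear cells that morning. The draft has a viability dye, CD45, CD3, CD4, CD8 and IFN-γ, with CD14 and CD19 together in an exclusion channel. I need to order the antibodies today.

Could that exclusion channel remove any cells I am meant to count? It could in digested liver, where some real CD8 T cells carry CD14, apparently picked up from myeloid neighbours. Those cells are strong cytokine producers, so dumping them lowers both counts and responses. Labs disagree about how numerous they are, and anyone working with tissue should check by giving CD14 a separate channel.

Our cells, though, come from venous blood. Very few circulating CD8 T cells carry CD14, so the conventional dump usually costs little. What matters for this choice is the material in the tube, and I have no reason to spend another detector on it.

I will keep CD14 and CD19 together. After Fc blocking and staining, I will gate lymphocytes by scatter, then singlets, live cells, CD45-positive, dump-negative and CD3-positive cells, and finally CD8-positive, CD4-negative cells. Each patient will have an unstimulated control, and I will compare CD8 frequency and IFN-γ positivity between the fibrosis groups. The order can go in as drafted.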